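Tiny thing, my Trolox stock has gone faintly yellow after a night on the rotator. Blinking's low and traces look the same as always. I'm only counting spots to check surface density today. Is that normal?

Yes, that's normal, so go ahead and count your spots. The faint yellow comes from a little Trolox oxidizing to its quinone, which is useful: the two forms work together to suppress blinking, and that is why people often age the solution before using it. Your low blinking and unchanged traces show that it's doing its job, and a density check asks very little of it anyway.

There's no need to remake or test anything. For the rest of the stock, the usual handling is enough:

1. Pass it through a 0.2 µm filter if you haven't already, since undissolved particles can show up as stray spots.
2. Keep it dark at 4 °C and use it within about two weeks, or freeze aliquots at −20 °C for longer storage.
3. Replace it if it turns deep yellow or brown, goes cloudy, or your blinking or background starts to rise.

For today's count, focus in one area and then move to a fresh field to record, so bleaching doesn't make the surface look sparser than it is. Averaging five or so fields will give you a dependable number.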